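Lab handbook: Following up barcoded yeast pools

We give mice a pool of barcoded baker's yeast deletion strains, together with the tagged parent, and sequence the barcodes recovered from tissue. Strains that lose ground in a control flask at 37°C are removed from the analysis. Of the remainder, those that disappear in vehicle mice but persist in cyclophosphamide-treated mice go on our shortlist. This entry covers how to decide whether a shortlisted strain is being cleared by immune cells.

1. Retest mutant, parent and complemented strains at 30, 36, 37, 38 and 39°C, in broth and on agar. Mice approach 38°C nightly, so our flask can pass strains that fail in the animal.
2. Probe medium-filled central and outer wells, aiming for ±0.2°C, because a cool incubator hides defects.
3. Divide mutant by parent growth rate across three independent runs, since the parent may also slow. Refine any drop in half degrees and confirm that complementation corrects it.
4. Record core temperatures day and night, before and throughout treatment. Cyclophosphamide can cool mice by about 1°C, selectively restoring heat-sensitive barcodes. Sharing a mouse with the parent does not control for this.
5. If relative growth is worse at vehicle temperatures, warm treated mice to match. Rescue that disappears supports cooling, while rescue that remains supports immunity or another drug effect.

Evidence for thermal rescue is limited and indirect, so base each call on these measurements.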